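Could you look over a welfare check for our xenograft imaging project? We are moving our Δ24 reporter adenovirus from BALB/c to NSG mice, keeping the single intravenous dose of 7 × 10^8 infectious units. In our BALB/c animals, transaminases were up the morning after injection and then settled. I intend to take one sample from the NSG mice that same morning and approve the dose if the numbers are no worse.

The switch to NSG mice is what matters, because recovery in BALB/c may not carry over. Your morning sample captures the rise accompanying capsid-associated Kupffer cell death. A later injury, tied to viral genes being expressed in the liver, can be severe enough with some Δ24 vectors to require euthanasia in NSG mice.

Measure ALT, AST and LDH against vehicle at about 12 hours and again at 48, and monitor through 72 with preset humane endpoints. Findings vary between labs, and whether strain or backbone is responsible is unknown, so check a few animals before approving anything.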